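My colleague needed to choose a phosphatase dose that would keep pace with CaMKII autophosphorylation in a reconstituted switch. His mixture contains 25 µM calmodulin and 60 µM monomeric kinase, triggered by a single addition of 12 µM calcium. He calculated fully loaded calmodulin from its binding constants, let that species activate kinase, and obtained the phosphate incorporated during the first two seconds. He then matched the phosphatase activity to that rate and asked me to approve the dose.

Recalculate the kinase rate before choosing the dose. With scarce calcium and a two-second window, equilibrium loading can predict roughly a hundredfold more phosphorylation than lobe-resolved kinetics, probably because both lobes are seldom full together. Ignoring partly loaded calmodulin pushes the other way only severalfold, so this dose could swamp the switch.

Integrate rate equations for zero, one or two ions per lobe, both free and kinase-bound, conserving calcium and letting bound subunits pair and phosphorylate. Size the phosphatase from that output. Because the gap comes from models, confirm the rate with a two-second quench.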